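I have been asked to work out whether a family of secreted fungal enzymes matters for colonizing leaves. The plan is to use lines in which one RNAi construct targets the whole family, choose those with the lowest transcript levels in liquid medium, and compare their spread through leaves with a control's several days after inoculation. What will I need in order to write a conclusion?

I need evidence of silencing in the leaves themselves. A flask cannot supply it: in Botrytis cinerea, a construct that suppresses five xylanases in tomato-extract culture suppresses three in tomato leaves, and the remaining pair rise above wild type. I cannot assume my family follows that pattern, but anything similar would mean testing genes that are still on.

I'll begin with two lines and a same-locus empty-vector control, in both medium and leaves, with three biological replicates. I'll harvest when I score spread, plus once earlier because colonization has stages. Quantitative RT-PCR will use primers outside the construct and stable, fungus-specific references.

For each gene, ΔCq is its quantification cycle minus the reference mean. Subtracting the matched control's ΔCq gives ΔΔCq, and expression is 2^(−ΔΔCq) at near-perfect efficiency. I won't pool genes.

If everything stays suppressed, I'll confirm that in the final lines and require their phenotypes to agree. If anything escapes, I'll neither credit the silenced genes alone nor dismiss the family. I'll try another fragment or a deletion and remeasure every target.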